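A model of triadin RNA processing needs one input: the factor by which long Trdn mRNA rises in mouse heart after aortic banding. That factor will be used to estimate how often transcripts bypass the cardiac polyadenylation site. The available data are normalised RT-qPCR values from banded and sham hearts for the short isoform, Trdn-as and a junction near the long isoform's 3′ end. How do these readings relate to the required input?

A primer pair counts every template containing its amplicon. Let L be baseline long mRNA. The Trdn-as promoter adds S sense transcripts, each splicing an unannotated first exon onto the same 3′ exons. Distal signal is therefore L + S.

If L rises f-fold while S holds steady, the observed ratio is (fL + S)/(L + S), which understates f. S is unquantified and could dominate.

To eliminate S, place the forward primer upstream of that promoter, amplifying the splice from shared exon 8 into skeletal exons 9–10, approximately. Use this assay's ratio, remembering that it can include TRISK51.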